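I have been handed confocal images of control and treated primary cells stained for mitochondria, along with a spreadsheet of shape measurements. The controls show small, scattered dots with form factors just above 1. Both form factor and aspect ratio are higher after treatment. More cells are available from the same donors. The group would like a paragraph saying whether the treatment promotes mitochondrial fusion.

What could make a dot score higher? Form factor is perimeter²/(4π × area), so a circle is already at the floor. Stretching raises it, but so does pinching in two: a pair of equal touching circles scores 2. Aspect ratio rises either way. My spreadsheet cannot tell me the direction.

Above all, I need an independent measure of size. I will look through the high scorers for buds and dumbbells, then request transmission electron microscopy at the matching time point. For about 100–150 mitochondria per condition, spread over several donors, I will record each profile's greatest edge-to-edge distance, its maximum Feret diameter. Sections cut at arbitrary angles, so I should compare full distributions alongside donor means.

If treated profiles are smaller, I will write "consistent with fragmentation," despite the higher score. Longer profiles with continuous tubules would support elongation. Neither would give me a fusion rate without live imaging.

For today, my paragraph can say only that mitochondria became less circular, which could reflect elongation or budding during fission.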